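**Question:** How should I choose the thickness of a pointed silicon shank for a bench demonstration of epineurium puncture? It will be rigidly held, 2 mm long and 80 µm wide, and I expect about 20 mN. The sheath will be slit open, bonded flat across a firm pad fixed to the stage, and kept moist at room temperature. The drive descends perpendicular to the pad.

**Best answer:** Whenever the specimen supplies the support at one end of a column, ask whether that support can move. An end that drifts sideways can cost nearly nine-tenths of the buckling load. Whole ganglia defeat apparently adequate shanks, probably because the point slides off the curve or the tissue rolls away.

Your preparation offers neither a slope to slide down nor a body free to roll, so the usual fixed-pinned model, with K = 0.7, is appropriate.

Use t = [12F(KL)²/(π²Ew)]^(1/3), where F is the puncture force, L the unsupported length, w the width and E the modulus, 169 GPa. You should get about 15 µm. Update the force for that section, recalculate, and add your normal allowance for force scatter and etching tolerance.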